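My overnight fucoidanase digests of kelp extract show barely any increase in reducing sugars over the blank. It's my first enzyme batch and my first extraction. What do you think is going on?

My first suspect is the enzyme, but with both components untested, you need a positive control. Digest purified fucoidan known to suit your enzyme, your extract, and a mixture of the two, each with a boiled-enzyme blank. If only the purified fucoidan works, the extract is inhibitory. If the mixture works too, the extract lacks suitable substrate. If nothing works, suspect the enzyme or assay.

1. The enzyme may be inactive or in the wrong conditions. Check for soluble protein by SDS-PAGE and use the published buffer. Otherwise, try 5 mg/mL substrate at pH 7 to 8 and 25 °C, with 100 mM NaCl and 10 mM calcium chloride. Avoid phosphate and EDTA, since many fucoidanases need calcium.
2. The extract may be mostly alginate and laminarin, with inhibitory polyphenols. Precipitate alginate with 2% calcium chloride, recover fucoidan with three volumes of ethanol, and dialyse. Check for fucose after acid hydrolysis, and use PVPP if the solution is brown.
3. The assay may be missing real cleavage, because a few internal cuts create few reducing ends. Check a fucose standard, then look for fragments by carbohydrate PAGE with Alcian blue and silver staining.
4. The linkages may be wrong for your enzyme. Kelp fucoidans are often mainly α-1,3-linked, so an α-1,4-specific enzyme may need Fucus fucoidan instead.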